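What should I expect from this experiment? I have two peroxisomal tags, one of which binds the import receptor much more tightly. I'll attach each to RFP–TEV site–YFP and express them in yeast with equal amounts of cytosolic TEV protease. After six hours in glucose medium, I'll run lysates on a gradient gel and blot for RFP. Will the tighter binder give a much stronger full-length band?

It may well import faster and still give much the same band. Your prediction requires that a molecule which outruns an enzyme stays beyond its reach. That is doubtful wherever cargo is moved with its binding partners still on board, because the pursuer can be one of them. Winners are then converted into the same product as losers.

In your cells, the winners are reporters that reach the peroxisome whole. They can be cleaved nonetheless, probably by TEV that was imported with them. Expect the blot to understate any advantage, possibly hiding one as large as tenfold. You might then decide, wrongly, that receptor affinity has no bearing on speed.

The place to look for the difference is the red channel of a confocal image. A faster tag brings more RFP inside before it is severed from the tag, and it stays inside whatever happens next. Define peroxisomes by their YFP, keep the exposure constant and below saturation, and obtain the background-corrected ratio B of peroxisomal to cytosolic RFP.

Then allow for how small the organelles are, with a volume fraction v near 0.0085, using imported fraction = Bv/(Bv + 1 − v). A ratio of 4 corresponds to roughly 3%, and 50 to roughly 30%. If tighter binding speeds import, that tag should give the larger fraction.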